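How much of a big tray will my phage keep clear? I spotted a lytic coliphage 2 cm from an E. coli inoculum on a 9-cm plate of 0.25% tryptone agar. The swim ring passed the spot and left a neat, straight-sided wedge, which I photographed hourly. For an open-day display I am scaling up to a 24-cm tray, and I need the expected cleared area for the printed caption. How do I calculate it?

Most people would extend the wedge's edges and use θr²/2, but that can greatly overestimate the area. Killed cells leave attractant uneaten, and the resulting gradient steers both flanks inward. They can rejoin, leaving just a thin trail cut by an infection that travels with the front. This can take a day or more and some 15 cm, so your dish ends too soon to show it.

Run a rehearsal tray before printing anything:

1. Passage cells from the leading edge until their migration speed stabilizes.
2. Inoculate near a corner, spot phage about 2 cm ahead, and overlay mineral oil against drying.
3. Photograph for about 48 hours, subtracting consecutive frames to distinguish the front from later lysis behind it.
4. Follow the gap width at the front. It is steady only once it plateaus and the infection matches the front's speed.

Then measure the cleared area from the unsubtracted photograph at the age you will display. Keep the same agar and phage dose on the day, since both affect whether the trail forms.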